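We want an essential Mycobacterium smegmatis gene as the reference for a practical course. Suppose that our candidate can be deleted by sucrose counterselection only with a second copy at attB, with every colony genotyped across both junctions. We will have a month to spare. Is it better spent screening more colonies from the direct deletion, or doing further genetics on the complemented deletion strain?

Spontaneous sucrose resistance is the usual fear, but your genotyping will catch those impostors. My concern is that you observe survival only through a longer chain of events, and a break anywhere in a chain looks like a negative. Drug screens against the parasite Theileria suffer similarly when they wait for host cells to stop growing, since a compound can cut parasite numbers without doing that.

Your null might fail at recombination, competition or counterselection, however many colonies you pick, leaving the class with a dispensable "essential" gene.

Work on the complemented strain, because a mutant that you can't isolate directly may still be perfectly viable. Introduce equal amounts of empty and gene-carrying attB vectors in separate transformations, selecting only for their new marker. Verify loss of the resident vector. Adopt the candidate if only the gene-carrying version swaps in, and choose another if both do so readily.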